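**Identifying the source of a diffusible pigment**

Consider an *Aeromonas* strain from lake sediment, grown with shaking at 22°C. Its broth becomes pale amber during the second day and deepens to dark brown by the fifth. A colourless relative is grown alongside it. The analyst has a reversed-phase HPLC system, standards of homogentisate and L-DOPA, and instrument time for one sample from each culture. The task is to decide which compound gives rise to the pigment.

Both cultures should be sampled when the pigmented one first turns amber. Free homogentisate (HGA) is transient, and it may be scarce only twelve hours before or after this point. Darkening continues long afterwards, probably through polymerization of its oxidation products. A convincingly brown sample may thus contain L-DOPA but no HGA, and suggest the wrong pathway.

Cells are removed at 16,000 × g for 10 min. The supernatant receives 100 µL of glacial acetic acid per mL, is centrifuged again and is stored at −20°C. After threefold dilution in 10 mM acetic acid and 0.45 µm filtration, 20 µL is separated on C18 with 90% 10 mM acetic acid and 10% methanol at 1 mL/min. HGA is read at 290 nm and L-DOPA at 260–280 nm, against standards.

HGA confined to the pigmented strain supports pyomelanin, whereas L-DOPA in both is uninformative. Because the timing derives from few strains, a negative result calls for a time course around onset, at intervals no longer than 12 h.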